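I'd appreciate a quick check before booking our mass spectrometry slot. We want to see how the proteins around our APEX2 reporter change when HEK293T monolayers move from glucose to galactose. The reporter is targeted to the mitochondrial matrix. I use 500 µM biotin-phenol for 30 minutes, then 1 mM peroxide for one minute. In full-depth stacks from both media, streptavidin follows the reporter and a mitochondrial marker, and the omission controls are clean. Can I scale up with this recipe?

Yes, keep it. That dose causes trouble when radicals can escape the bait's surroundings, as in tissue where they reach basement membrane micrometres away. Your enzyme is enclosed by the inner mitochondrial membrane among densely packed targets, and your images already place the biotin with it. There is no reason to lower the substrate or shorten the pulse.

Grow at least three independent cultures per medium, each with a matched no-enzyme control. Label with identical timing, then quench immediately with 10 mM sodium ascorbate, 5 mM Trolox and 10 mM sodium azide. Lyse with quenchers present, enrich equal protein inputs on streptavidin beads, and wash stringently before digestion.

Keep proteins enriched over their controls, and confirm that known matrix residents dominate. Then compare normalised log intensities between media, correcting for multiple testing. Save some input lysate to measure reporter expression and mitochondrial abundance, since galactose could alter either and shift many proteins together. You can book the slot.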